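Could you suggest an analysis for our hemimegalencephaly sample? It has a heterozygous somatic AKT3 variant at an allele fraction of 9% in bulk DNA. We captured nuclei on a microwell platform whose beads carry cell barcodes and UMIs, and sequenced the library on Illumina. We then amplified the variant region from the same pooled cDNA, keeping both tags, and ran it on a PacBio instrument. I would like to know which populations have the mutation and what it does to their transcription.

Plan on genotyping twice. Accepting every well-supported molecule with a valid barcode can give implausibly many mutants. Chimeras formed in pooled PCR are one suspected cause, and an accurate sequencer would simply read them faithfully. Your Illumina run offers separate evidence that a molecule existed.

1. Export the barcode and UMI pairs that Illumina assigns to AKT3 in nuclei passing quality control.

2. Collect long reads covering the variant. All those with a matching barcode form the permissive set. Those matching an exported pair also form the strict set, which will lose some real molecules.

3. In each set, build a consensus per UMI weighted by base quality, then combine UMIs per nucleus, preferably with a Bayesian genotyper. Most nuclei may go uncalled. A carrier with n molecules looks reference-only with probability 0.5^n if both alleles are equally expressed.

4. Compare each mutant fraction with 2 × 0.09 × mean(1 − 0.5^n), which is between 9% and 18% of genotyped nuclei. Sampling and capture can shift this, but a severalfold excess suggests artifacts.

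5. Inspect lineages you expect to be negative, such as endothelium, unless the mutation predates germ layer separation. If there is a large excess, or calls in independently verified negative cells, demand more reads and UMIs and repeat. Microglia are contested among labs studying cortical dysplasia, so test DNA, ideally from single nuclei, before removing strict microglial calls.

6. Name carrier populations from the strict set only, leaving poorly covered ones unresolved.

7. Within those populations, compare mutant and reference-only expression with permissive calls for power. Some will be false, so confirm directions with strict calls and key findings with joint DNA and RNA profiling if you can.

The evidence for this scheme is limited and comes from nanopore data. The strict error rate is unknown, so DNA genotyping is your best check, and it is necessary if AKT3 is barely expressed.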